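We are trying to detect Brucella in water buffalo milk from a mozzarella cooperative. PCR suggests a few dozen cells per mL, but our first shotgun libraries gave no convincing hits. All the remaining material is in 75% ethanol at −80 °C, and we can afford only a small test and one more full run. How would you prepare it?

Remove the buffalo DNA first, since it probably swamped your libraries. Ethanol storage does not rule out selective host lysis, even at that bacterial load. Pellet 4 mL at 16,000 × g, drain well, resuspend in 200 µL of PBS, and complete HostZERO depletion before bead beating.

The evidence is narrow, so use your test to compare depleted and undepleted splits, including unspiked milk and milk spiked before preservation. Proceed if confirmed Brucella reads per million climb clearly above background. Sequence kit blanks too, because rising Pseudomonadaceae may simply reflect contamination.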